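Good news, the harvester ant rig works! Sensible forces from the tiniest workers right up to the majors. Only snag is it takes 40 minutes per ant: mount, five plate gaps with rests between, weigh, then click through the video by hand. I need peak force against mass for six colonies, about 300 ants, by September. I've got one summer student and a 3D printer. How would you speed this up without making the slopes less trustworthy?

I'd cut the five gaps to one or two, chosen for each size class, and test other ants during the rests. At present you face 200 hours, and getting to 15 minutes per ant would make that 75.

First, run the full five gaps on about 25 ants spanning the size range, counting any you've already done. Find where force peaks as a fraction of head width or mandible length, separately for small, medium and large workers. The best opening angle may itself shift with size, so use one fraction for all only if the classes agree. Then recalculate the slope using only the two gaps nearest each predicted optimum. If it barely moves, and the shortfall from the full maximum is unrelated to mass, adopt the shortcut. Otherwise, use three gaps bracketing the optimum. Avoid one fixed gap for everyone, even if you correct afterwards with a shared curve of force against angle. Small ants would open wider, yet could be nearer their own optimum than the majors are, so that correction could push the slope the wrong way.

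Print six to ten identical holders, with inserts for different body sizes, that drop into a keyed dock on the rig. Your student can mount and weigh while you measure, rotating three or four ants so each keeps its full rest. Use metal shims to set the gaps, as printed spacers may be too imprecise for the smallest workers. Keep the number of bites per ant constant, since more attempts yield higher maxima.

Have a script extract peaks from the force trace, and inspect the video only to confirm contact on the winning bite. If force comes from deflection in the video, track a marker automatically with Tracker or DeepLabCut, and validate it against your hand-clicked recordings.

You may also need fewer ants. Slope precision depends heavily on size spread, so 30 to 35 per colony, chosen across log mass with both extremes well represented, can match 50 picked at random. Check that against the scatter in your pilot data, and keep all six colonies. Mix colonies and sizes within each day, weigh ants promptly before they dry out, and check the calibration every morning, so drift can't masquerade as a colony difference.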